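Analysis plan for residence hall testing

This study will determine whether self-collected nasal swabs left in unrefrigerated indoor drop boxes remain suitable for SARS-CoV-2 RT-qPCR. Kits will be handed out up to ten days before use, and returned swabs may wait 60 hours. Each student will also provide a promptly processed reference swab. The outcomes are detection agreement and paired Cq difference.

Proteinase K is customarily added on receipt, which leaves nasal RNases active during the wait and requires opening infectious tubes. We will instead distribute it in the kits, at 0.4 mg/mL in 1 mL of nuclease-free water, where it keeps for about two weeks unrefrigerated. Within three days of swabbing, unopened tubes will receive 30 minutes each at 37°C and 75°C before extraction, remaining classed as infectious pending validation. Because stability evidence is limited, we will report missed positives and plot paired ΔCq against waiting time, estimating fold loss as 2^ΔCq.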